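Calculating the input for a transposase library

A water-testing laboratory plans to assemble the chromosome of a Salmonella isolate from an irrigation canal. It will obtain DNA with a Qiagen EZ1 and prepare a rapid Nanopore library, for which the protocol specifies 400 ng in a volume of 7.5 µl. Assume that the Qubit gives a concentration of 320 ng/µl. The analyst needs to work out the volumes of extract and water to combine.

Dividing the required mass by the concentration gives 1.25 µl of extract. With weaker EZ1 extracts, this calculation leads to trouble, because practical experience at the bench shows that eluate volumes above 2 µl inhibit rapid library preparation. Here the entire input fits below that volume. Whatever the inhibiting substance is, the reaction receives less of it than the working limit allows, and there is no reason to give up any DNA. The analyst therefore combines 1.25 µl of extract with 6.25 µl of water and prepares the library with 400 ng as usual.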